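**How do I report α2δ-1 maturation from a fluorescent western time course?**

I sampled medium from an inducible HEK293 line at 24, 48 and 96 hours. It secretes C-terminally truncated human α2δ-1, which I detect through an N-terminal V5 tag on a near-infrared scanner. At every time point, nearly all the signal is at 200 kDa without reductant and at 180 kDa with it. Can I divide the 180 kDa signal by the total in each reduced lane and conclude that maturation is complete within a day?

**Best answer**

That ratio could approach 100% with hardly any cleavage. For reasons still unknown, this sort of secreted α2δ-1 can migrate about 20 kDa lower on reduction while remaining a single chain. Your V5 antibody sees both that chain and free α2, so better densitometry cannot separate them.

Probe each time point, reduced and unreduced, with an antibody against δ, or use a C-terminally tagged version. If the reduced 180 kDa band lights up, it contains uncleaved protein. Keep the 25 kDa region on the membrane, because released tagged δ runs there. Weak signal there with strong signal above points to minor processing.

Also purify some protein and compare its intact mass with and without reduction. You can use 10 mM DTT overnight at 4 °C, followed by desalting and linear-mode MALDI-TOF in sinapinic acid. Cleavage removes about 11 kDa plus glycans, whereas an intact chain barely changes. If blot and mass conflict, repeat the reduction with denaturant.

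Your protein is probably mostly uncleaved. Report the outcome qualitatively, as neither test yields a precise percentage.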